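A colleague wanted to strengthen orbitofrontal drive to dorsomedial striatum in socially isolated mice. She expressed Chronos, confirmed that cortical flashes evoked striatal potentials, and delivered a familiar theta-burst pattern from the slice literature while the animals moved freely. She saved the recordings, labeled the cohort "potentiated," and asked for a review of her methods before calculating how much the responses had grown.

The detail that matters is the awake orbitofrontal preparation. There, theta-burst, like 5 Hz, tends to leave responses at control levels, so her label is premature. Slice patterns do succeed elsewhere, and the evidence is sparse and mixed, so she must test hers.

She should calculate each mouse's percentage change across 30-minute recordings before and after induction, subtract the change in time-matched mice receiving only test flashes, and report a confidence interval. Adding a group given five minutes at 60 Hz, which should strongly depress responses, would show whether she can detect change.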